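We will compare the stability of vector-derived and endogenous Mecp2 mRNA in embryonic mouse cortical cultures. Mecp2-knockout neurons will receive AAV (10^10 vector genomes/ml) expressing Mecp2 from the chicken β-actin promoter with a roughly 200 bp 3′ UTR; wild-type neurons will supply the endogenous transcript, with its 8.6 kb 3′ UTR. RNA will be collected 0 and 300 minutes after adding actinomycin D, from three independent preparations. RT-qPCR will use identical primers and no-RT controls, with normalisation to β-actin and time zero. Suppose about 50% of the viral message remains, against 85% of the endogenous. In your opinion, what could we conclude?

Assuming first-order decay, 50% remaining at five hours gives a half-life of about five hours, while 85% gives roughly 21 hours. Both are relative to β-actin, and the second is imprecise because so little message is lost. The question is whether anything besides the transcripts could create that gap.

The hosts differ, and MeCP2 loss alters neuronal gene expression. However, the viral message exists only in transduced cells, which are being resupplied with MeCP2. To explain the result, genotype or AAV exposure would have to accelerate decay roughly fourfold, or shift β-actin retention about 1.7-fold within five hours. Neither is likely in otherwise matched cultures at this moderate dose.

Actinomycin D also stresses neurons and can alter RNA turnover, but both groups receive the same drug and solvent for the same time. It blocks transcription from episomal as well as chromosomal DNA, and any escape by the vector would replenish its message and narrow the gap. The drug therefore limits confidence in the absolute half-lives much more than in their order.

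The AAV inoculum also supplies DNA that the primers could amplify. The no-RT controls test for this directly, and persistent DNA would again make the viral message appear more stable, so it cannot account for the greater loss.

The reasonable conclusion is that vector-derived Mecp2 mRNA is less stable than the endogenous transcript in these cultures, with an apparent half-life near five hours against a considerably longer one. Loss of stabilising elements in the long 3′ UTR is a plausible explanation, although the transcripts also differ in their 5′ ends and processing. Assigning the effect specifically to the 3′ UTR would require otherwise identical constructs differing only in that region.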